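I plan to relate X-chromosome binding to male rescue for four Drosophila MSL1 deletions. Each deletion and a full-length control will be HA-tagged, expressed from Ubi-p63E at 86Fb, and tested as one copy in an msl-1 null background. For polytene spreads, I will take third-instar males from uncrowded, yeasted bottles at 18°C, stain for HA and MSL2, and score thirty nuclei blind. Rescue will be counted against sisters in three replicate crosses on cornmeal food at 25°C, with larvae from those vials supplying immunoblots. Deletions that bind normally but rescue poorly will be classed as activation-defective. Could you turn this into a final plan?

Your shared landing site and single-copy design make position and dosage differences unlikely explanations for poor rescue. The null background prevents endogenous MSL1 from carrying a deletion protein to the X, while the full-length control will reveal any serious problem with the tag or promoter. Sisters provide a sound denominator when compared within the same genotype.

The weak point is that your activation-defective class combines binding at 18°C with rescue at 25°C. Cool, uncrowded cultures give better polytene chromosomes, but they can also stabilize a marginal protein or interaction. A deletion that weakens MSL1 dimerization or complex assembly might coat the X at 18°C and lose much of that binding at 25°C. You would then attribute the male deaths to failed activation when targeting had failed. The immunoblots would catch degradation at 25°C, but they would miss a protein that remains abundant and no longer binds. Nor would the full-length control expose a sensitivity created by a deletion. I cannot tell whether any of your four is temperature-sensitive, but one that is could produce exactly the pattern you are looking for.

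Moving the spreads to 25°C should be workable. Chromosomes will be somewhat thinner, especially in sick males, but even unrescued males often reach the third instar.

For the final plan, run the three replicate crosses per construct on cornmeal food at 25°C, and take the polytene larvae from the same vials that supply the immunoblots and adult counts. Remove equal numbers of each sex within each genotype so that sampling does not skew rescue. Stain for HA and MSL2 and score thirty nuclei blind, drawn from several males across the crosses. Class a deletion as activation-defective only if it rescues poorly while its abundance and X binding match full-length MSL1 in those vials, leaving it unclassified if its spreads cannot be scored.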